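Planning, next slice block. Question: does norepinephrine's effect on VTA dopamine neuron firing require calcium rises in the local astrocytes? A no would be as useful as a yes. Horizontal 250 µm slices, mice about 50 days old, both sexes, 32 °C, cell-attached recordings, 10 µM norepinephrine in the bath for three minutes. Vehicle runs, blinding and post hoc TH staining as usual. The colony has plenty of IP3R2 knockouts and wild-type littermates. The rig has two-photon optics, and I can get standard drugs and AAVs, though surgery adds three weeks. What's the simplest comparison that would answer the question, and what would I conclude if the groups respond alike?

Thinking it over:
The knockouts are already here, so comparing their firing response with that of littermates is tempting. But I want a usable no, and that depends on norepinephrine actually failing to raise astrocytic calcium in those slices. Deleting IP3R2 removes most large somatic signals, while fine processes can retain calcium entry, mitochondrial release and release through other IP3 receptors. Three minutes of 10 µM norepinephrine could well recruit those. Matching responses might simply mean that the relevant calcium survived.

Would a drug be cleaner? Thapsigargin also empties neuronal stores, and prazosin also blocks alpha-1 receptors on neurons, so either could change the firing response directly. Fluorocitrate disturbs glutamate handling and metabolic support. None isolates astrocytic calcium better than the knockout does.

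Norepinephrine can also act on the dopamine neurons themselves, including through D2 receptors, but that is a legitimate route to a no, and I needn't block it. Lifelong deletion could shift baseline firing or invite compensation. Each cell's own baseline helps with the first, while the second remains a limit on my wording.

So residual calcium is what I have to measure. Where should I look for it? Nothing I have shows that VTA cell bodies go quiet as they do elsewhere, so I need somata as well as processes. Their behaviour can't be predicted from the genotype and is known only through limited experimental evidence from this region. Knockout somata can keep responding to norepinephrine, with a low, sustained rise in place of large oscillations. Even wild-type responses vary between labs, from nearly every cell to none that is obvious, for unknown reasons.

I'll spend the three weeks, give both genotypes the same GfaABC1D-GCaMP6f injection and image astrocytes near each recorded neuron. Once I've confirmed that my wild types respond, I'll compare calcium amplitude and time course alongside firing. Matching firing responses would argue against a requirement only if the calcium rise is actually absent. If it persists in knockout somata or processes, as it well may, I'll conclude only that IP3R2 is dispensable, leaving a role for astrocytic calcium open.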